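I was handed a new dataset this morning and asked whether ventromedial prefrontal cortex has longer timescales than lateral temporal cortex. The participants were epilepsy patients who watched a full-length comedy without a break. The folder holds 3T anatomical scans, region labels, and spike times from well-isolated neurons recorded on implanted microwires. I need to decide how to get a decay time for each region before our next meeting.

A hasty answer could mistake slow noise for slow neurons if these were smoothed fMRI signals, where dropout near the sinuses can accompany longer autocorrelation. Labs disagree about that, so I would plot decay against temporal signal-to-noise ratio to check. But my time series are spikes, and the MRI only locates the wires. Susceptibility artifacts cannot enter them, so that adjustment is unnecessary. I will bin the spikes, fit an exponential with an offset to each neuron's autocorrelation, and compare regional decay times as usual, accounting for patient.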